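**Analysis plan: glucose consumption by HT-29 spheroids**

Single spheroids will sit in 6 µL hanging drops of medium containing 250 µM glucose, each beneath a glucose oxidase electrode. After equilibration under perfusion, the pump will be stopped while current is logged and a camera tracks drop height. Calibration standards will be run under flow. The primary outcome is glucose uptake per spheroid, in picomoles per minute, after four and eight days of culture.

We will first establish whether current still represents glucose once perfusion ends. These electrodes sense enzymatically produced hydrogen peroxide, which can collect in still liquid and conceal much of the depletion. Because setups vary, every drop will carry an enzyme-free, hydrogel-coated electrode, and spheroid-free drops will run at the same volume, concentration, and duration.

Direct calibration will be accepted only if enzyme-free current remains minor beside the glucose signal and spheroid-free drops read correctly once evaporation is considered. If peroxide is substantial, we will proceed as follows.

1. We will calibrate before and after each run, since peroxide damages the enzyme, and connect few drops in series to limit exchange.
2. We will obtain the clearance constant kP from a peroxide-only solution after halting flow.
3. Recordings will continue until the slow decay is evident, probably for hours.
4. Volumes derived from height will be fitted to V(t) = V0 − Et. Background-subtracted current I will become y = I·V/V0.
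5. Glucose and peroxide amounts will follow dg/dt = −kg and dp/dt = kE·g − kP·p. Taking y as proportional to p, we will fit y = a·exp(−kP·t) + c·exp(−kt), assigning the exponents by the measured kP.
6. The enzyme constant will be kE ≈ S/(F·V0), where S is the calibration slope and F is Faraday's constant. This assumes a thin coating collecting half its peroxide. The spheroid constant is kS = k − kE.
7. We will report C(t) = C0·exp(−kt)·V0/V(t), with C0 = 250 µM, and uptake as kS·C(t)·V(t).

Similar drops should agree on kP, and spheroids should lower the enzyme-free signal. Complex exponents would suggest transport delays, in which case we will simulate diffusion of both species.

The model presumes good mixing, linear sensing, and first-order uptake, and omits cellular peroxide removal. Its glucose estimates have not been independently validated, so we will assay harvested drops.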